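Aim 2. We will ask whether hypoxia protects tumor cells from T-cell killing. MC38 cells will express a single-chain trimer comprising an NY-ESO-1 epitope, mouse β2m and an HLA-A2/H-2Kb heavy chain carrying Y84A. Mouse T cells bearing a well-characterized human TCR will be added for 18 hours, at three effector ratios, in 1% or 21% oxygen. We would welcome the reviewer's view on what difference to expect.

Review. My forecast depends on the target molecule, which applies a recipe established in single-species proteins to a hybrid. Parts that work in their original surroundings may behave differently with new partners, and attaching a peptide to its presenter doesn't ensure that a receptor will recognize it.

Here the hybrid is HLA-A2/H-2Kb. Built as a trimer with mouse β2m and Y84A, it can draw no response from T cells that readily kill peptide-pulsed targets. The disulfide-trap version can fail just as completely, and the reason is unknown. You may therefore see background killing at both oxygen levels, and either lose the experiment or wrongly decide that oxygen makes no difference.

I would start from the best-supported design, which uses human β2m, keeps tyrosine 84 and introduces H74L. It isn't known which of these restores recognition, so adopt them together. The evidence covers only one epitope and one TCR family, which justifies a pilot in ordinary oxygen. Confirm that your T cells kill peptide-pulsed cells expressing the untethered heavy chain, stain the trimer line for human β2m, and compare it with a matched irrelevant-epitope line in killing and cytokine assays. Book the hypoxia chamber once the rebuilt trimer gives a specific response.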